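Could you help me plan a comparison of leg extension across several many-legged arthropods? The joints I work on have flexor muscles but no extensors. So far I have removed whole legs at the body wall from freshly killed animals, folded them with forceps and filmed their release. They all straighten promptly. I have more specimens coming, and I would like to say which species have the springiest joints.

First establish whether each species has a spring at all. Removing a leg disconnects trunk pressure, but a narrow coxa (the basal segment) can hold hemolymph inside. Folding then pressurizes the fluid, which reopens the joints and mimics elasticity.

Keep fresh, relaxed specimens in buffered saline, and film comparable bends through this series for every species.

1. Test attached legs with and without raised trunk pressure.
2. Detach them with the coxa intact, inspect its opening and number the trials, since gradual slowing may mean leakage.
3. Remove the coxa. Abrupt slowing, such as from a fraction of a second to several seconds, points to pressure within the leg.
4. Cut halfway along both segments flanking one joint, leaving the ends open. Fast extension now supports elasticity.
5. If it extends, cut the ventral membrane, sparing the dorsal hinge. Lost extension implicates that membrane.

Steps 3 and 4 matter most. The method is qualitative, rests on few animals and damages tissue, so rank springs only after measuring torque across angles at controlled pressures.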